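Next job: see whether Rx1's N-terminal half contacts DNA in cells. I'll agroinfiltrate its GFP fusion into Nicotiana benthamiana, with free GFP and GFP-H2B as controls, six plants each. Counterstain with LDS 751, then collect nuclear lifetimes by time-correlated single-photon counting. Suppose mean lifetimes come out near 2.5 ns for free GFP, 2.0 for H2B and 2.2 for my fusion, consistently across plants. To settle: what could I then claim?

I'm looking at a drop of 0.3 ns for my fusion and 0.5 ns for H2B, which gives apparent transfer efficiencies of about 12% and 20%. Could GFP be passing energy to something other than LDS 751? An acceptor must absorb its green emission and sit within several nanometres. Ordinary proteins and nucleic acids don't absorb there, and chlorophyll is confined to plastids, so I see no plausible nuclear competitor.

Could the fusion's surroundings shorten the lifetime directly? GFP's barrel shields its chromophore, and a refractive index effect would need a rise from roughly 1.36 to 1.45, far more than I'd expect within a nucleus. Unstained leaves would cheaply confirm this, and I expect the fusion to return to near 2.5 ns in them.

Then I need to consider what proximity means. Free GFP shows that merely sharing a stained nucleus isn't enough, but a protein held on chromatin by a partner could also transfer energy, and the dye can stain RNA to some extent.

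I could claim that Rx1's N-terminal half associates closely with stained nuclear nucleic acid, most likely chromatin DNA, when expressed in these cells. That supports DNA contact, although proving direct binding would take purified protein or a binding-defective mutant.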